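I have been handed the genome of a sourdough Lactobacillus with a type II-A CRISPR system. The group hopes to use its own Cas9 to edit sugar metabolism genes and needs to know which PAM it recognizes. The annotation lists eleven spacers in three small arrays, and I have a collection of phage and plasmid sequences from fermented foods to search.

My flanks will only be right if the spacer ends are right. With so few repeats, degenerate outer copies may shorten the consensus, leaving repeat bases on every spacer. Each stray base adds about 0.75 mismatches to a real target. Cas9's PAM lies on the 3′ side, so extra bases there would also bury it inside the apparent match.

Before searching, I will orient the arrays against a characterized relative and stack the distinct spacers of each repeat family, first by their 5′ ends and then by their 3′ ends. If several consecutive terminal columns are nearly invariant, I will return that block to the adjoining repeat, cutting where conservation collapses. One conserved base is not enough. The restored internal repeats should agree with each other and with the relative.

Then I can search outside CRISPR arrays, count mismatches over whole spacers, and plot ten bases on each side of nonredundant hits, using the strand that matches the spacer. I want several independent spacers behind the motif, and an interference assay before anyone designs guides.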